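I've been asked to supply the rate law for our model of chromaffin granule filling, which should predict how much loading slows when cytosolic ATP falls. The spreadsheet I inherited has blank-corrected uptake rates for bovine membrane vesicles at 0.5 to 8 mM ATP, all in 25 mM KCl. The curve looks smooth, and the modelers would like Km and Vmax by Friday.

I could fit a hyperbola today, but what would it mean? The best chloride concentration increases with ATP. At 8 mM ATP, this buffer is probably near the peak, whereas at 0.5 mM it is well into inhibition. Part of the apparent substrate dependence is therefore relief from chloride inhibition, and the predicted slowdown would hold only at 25 mM chloride.

I'll read the recipe first for sulfate, phosphate or phosphoenolpyruvate, since any of them would have depressed the rates. Then I'll request chloride series from 0 to 100 mM at each ATP level, with creatine kinase regeneration and concanamycin blanks. Fitting the peak positions to a + b × [ATP] will tell us how to retune assays within that range.

For the model itself, I need the rates at whatever cytosolic chloride it assumes. I can't just rescale the old rates by membrane potential, because excess chloride abolishes uptake while sparing most of the potential.

On Friday they get a provisional Km, labeled as valid for isolated vesicles in 25 mM chloride.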